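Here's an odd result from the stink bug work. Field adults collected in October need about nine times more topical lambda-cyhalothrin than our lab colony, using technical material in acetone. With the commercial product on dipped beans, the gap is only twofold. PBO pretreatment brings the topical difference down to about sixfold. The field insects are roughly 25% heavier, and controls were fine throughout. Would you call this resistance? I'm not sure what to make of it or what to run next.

I'd call it reduced susceptibility, with resistance still unconfirmed. My best bet is that much of the gap is seasonal. October adults are probably entering diapause, and their older cuticle and extra fat can slow uptake or sequester a pyrethroid. Formulants, tarsal contact and feeding on beans could partly bypass an uptake barrier.

Weight only brings ninefold down to about sevenfold. The PBO shift suggests a modest oxidase contribution at most, and may be within your error. Inherited penetration, esterase or target-site resistance remains possible.

I'd run these next:

- Compare technical and formulated material topically on both strains at matched doses per milligram, using five or six doses and about thirty adults each. If the gap shrinks with formulation, that points to penetration. If it persists, exposure route matters more.
- Rear field offspring alongside the colony under a 16-hour day and test adults of matched age and sex. This is the deciding test, since a persistent gap indicates inherited resistance. Diapausing parents may need weeks of chilling, so summer adults are your fallback.
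- If the offspring remain tolerant, repeat PBO, add DEF for esterases and check for kdr mutations.

Score again at 72 to 96 hours, because stink bugs often recover from knockdown. For growers, the bean result is more relevant, and twofold alone doesn't imply control failure.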